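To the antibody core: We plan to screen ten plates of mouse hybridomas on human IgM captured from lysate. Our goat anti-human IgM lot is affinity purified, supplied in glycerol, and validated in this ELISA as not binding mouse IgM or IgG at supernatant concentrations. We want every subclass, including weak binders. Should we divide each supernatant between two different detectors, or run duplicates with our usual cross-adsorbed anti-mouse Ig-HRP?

Reply: A broad detector reports whatever antibody stays in the well, so the choice depends on whether the coat can retain your samples unaided. Some anti-human IgM sera bind mouse IgM even when adsorbed on mouse Ig, probably because the two μ chains look alike. Any IgM secretor can then pass for a hit, and we would add protein G-HRP on F(ab')2-coated plates.

Your lot, however, has been shown not to bind mouse IgM in this very assay, at the relevant concentrations. A second detector would have no such false hits to remove, and anti-mouse Ig is more sensitive across subclasses than protein G. Please send that lot with your supernatants, and we will run duplicates with your usual conjugate.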